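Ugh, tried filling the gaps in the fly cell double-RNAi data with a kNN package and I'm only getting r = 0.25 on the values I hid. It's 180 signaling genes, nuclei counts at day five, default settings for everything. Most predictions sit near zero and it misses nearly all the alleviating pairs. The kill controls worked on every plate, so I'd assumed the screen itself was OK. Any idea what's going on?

My best bet is that the interaction scores are mostly noise, so kNN averages unrelated neighbors and returns values near zero. Kill controls show that RNAi worked, but not that subtle interactions are measurable. Correlate replicate interaction scores (not raw counts). If they agree at only about 0.3, the data are the main limit, while 0.7 points toward scoring or imputation.

- If agreement is poor, correct plate and edge effects, drop bad wells, and compare independent dsRNAs for each gene. Add replicates if necessary.
- If scores track single-knockdown strength, rescore as residuals from an additive model of log counts. Check day five images for confluence, which compresses differences, and exclude nearly lethal singles. If wells are overgrown, seed fewer cells or read on day four.
- If scores look sound, replace the defaults with correlation-based neighbors, try k from 5 to 20, and use both genes' profiles. Check that the package is not substituting means for sparse rows.

Alleviating pairs are often harder to predict because they are rarer and averaging dilutes them, so evaluate them separately. Hide both orientations of each test pair, and compare against a simple row and column mean baseline. If neither tuned kNN nor low-rank completion clearly beats it, leave the gaps and measure the pairs you care about.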